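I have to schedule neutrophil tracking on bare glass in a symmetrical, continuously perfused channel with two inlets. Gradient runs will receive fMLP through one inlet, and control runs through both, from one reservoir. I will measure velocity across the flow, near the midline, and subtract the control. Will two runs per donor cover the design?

Flow could sweep cells along, but I am scoring movement at right angles to it. What gives me pause is subtracting a control that contains the stimulus, since any effect it shares with the test is lost. Solvents that themselves relieve infection hide drug benefits in mice that way. In collagen droplets, equal attractant inside and out can leave an outward drift, possibly from adsorption, so subtraction can remove real chemotaxis.

That requires some difference between the two ends of the measured direction, such as gel versus medium. My control has no gel, and identical fluid continually renews both sides of a symmetrical channel. Nothing favours either side. I'll book one gradient run and one control per donor, and subtract as usual.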